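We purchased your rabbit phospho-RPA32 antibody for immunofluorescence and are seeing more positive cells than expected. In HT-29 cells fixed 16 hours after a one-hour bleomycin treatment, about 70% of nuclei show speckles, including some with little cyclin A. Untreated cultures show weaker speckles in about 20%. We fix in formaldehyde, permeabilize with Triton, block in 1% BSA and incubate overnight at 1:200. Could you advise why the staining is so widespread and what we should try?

Much of this staining may be real. Bleomycin damage can persist for 16 hours, and p53-mutant HT-29 cells tend to accumulate in G2 with resected breaks. Weak speckles in 20% of untreated cells are plausible from replication stress. The positives with little cyclin A need checking, as they could reflect background or damage carried through mitosis.

We suggest the following, in order:

1. Co-stain for gamma-H2AX and measure DNA content with DAPI. Overlapping foci in S/G2 nuclei support real damage, whereas unrelated speckles across all phases suggest background.
2. Compare 1:200, 1:500 and 1:1,000, blocking in 5% serum from the secondary antibody's host. Include a secondary-only control, and a cyclin A-only sample to check bleed-through.
3. Remove soluble RPA with 0.2% Triton in CSK buffer for two to five minutes on ice before fixing. Pipette gently, as cells detach easily.
4. Fix at 2, 6 and 16 hours, including a lower bleomycin dose. Specific staining should track dose.

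Keep exposures identical and set your positive threshold using untreated G1 nuclei. If widespread speckles remain, treat a fixed, permeabilized coverslip with lambda phosphatase. Signal that survives is unlikely to be phospho-specific, in which case please send us the images and lot number.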